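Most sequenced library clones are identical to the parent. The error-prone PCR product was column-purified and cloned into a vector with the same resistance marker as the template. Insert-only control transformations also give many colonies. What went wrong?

Template plasmid almost certainly carried through. Columns do not remove it, and intact plasmid transforms far better than ligation products, which explains both the parental clones and the insert-only colonies.

Digest the PCR product with 10 to 20 units of DpnI per 50 µL for one to two hours at 37 °C, then gel-purify the insert and reclone. DpnI needs methylated template, which ordinary strains such as DH5α provide. If background persists, use a recipient vector with a different marker or a gel-purified linear template.

Repeat the insert-only control, which should be nearly blank, alongside a vector-only control. Sequence ten to twenty clones before screening, and adjust the PCR only if mutations are still scarce. Using less template then raises the mutation rate and further reduces carryover.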